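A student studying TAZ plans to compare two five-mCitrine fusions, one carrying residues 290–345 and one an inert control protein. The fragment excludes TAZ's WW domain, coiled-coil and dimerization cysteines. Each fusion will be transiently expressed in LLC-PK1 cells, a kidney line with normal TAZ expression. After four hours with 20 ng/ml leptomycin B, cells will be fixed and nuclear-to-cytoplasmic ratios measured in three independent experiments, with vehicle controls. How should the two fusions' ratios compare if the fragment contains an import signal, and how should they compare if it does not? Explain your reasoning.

The detail to notice is that LLC-PK1 cells contain their own TAZ. A fragment with no import signal could, in principle, bind the endogenous protein and ride into the nucleus with it, giving a false positive.

For that to happen, the fragment would need to bind TAZ stably, and there would need to be enough TAZ to move a visible share of the fusion. Neither is likely here. The fragment lacks the coiled-coil and cysteines associated with dimerization, as well as the WW domain that could link it through shared partners. A transiently expressed fusion is also likely to be in considerable excess over endogenous TAZ. Piggybacking on TAZ is therefore too remote to alter the interpretation.

The comparison works because five mCitrines total about 135 kDa, well above the roughly 40–60 kDa range beyond which passive entry becomes slow. Substantial nuclear accumulation within four hours requires mediated import. Leptomycin B blocks CRM1-dependent export, so imported protein that would otherwise leave by that route is retained.

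If the fragment contains an import signal, its fusion should have a clearly higher nuclear-to-cytoplasmic ratio than the control fusion across all three experiments. The control should remain mainly cytoplasmic, with a ratio well below one, in both drug and vehicle. The fragment fusion may already be more nuclear in vehicle. A further rise with leptomycin B would indicate that it also undergoes CRM1-dependent export, but such a rise is not needed to demonstrate import.

If the fragment contains no import signal, both fusions should remain mainly cytoplasmic, with similar low ratios. Leptomycin B should have little effect on either, because blocking exit cannot trap a protein that scarcely enters.

A reproducible excess over the control thus supports the conclusion that residues 290–345 are sufficient to direct nuclear import.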